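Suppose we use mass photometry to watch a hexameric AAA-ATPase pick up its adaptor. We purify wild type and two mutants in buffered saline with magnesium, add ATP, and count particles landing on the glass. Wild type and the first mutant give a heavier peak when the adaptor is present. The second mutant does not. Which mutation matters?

We cannot tell yet, because every particle went through purification without added nucleotide. That history can make a capable mutant look inactive or make a faulty one look normal, and a few minutes in ATP need not erase it. So split the cells for all three proteins before lysis. Purify half without nucleotide and half with 1 mM ADP throughout, match final ADP, and compare each mutant with similarly prepared wild type. Trust most the defects found both ways. Evidence comes from just one enzyme, so pilot this on yours.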